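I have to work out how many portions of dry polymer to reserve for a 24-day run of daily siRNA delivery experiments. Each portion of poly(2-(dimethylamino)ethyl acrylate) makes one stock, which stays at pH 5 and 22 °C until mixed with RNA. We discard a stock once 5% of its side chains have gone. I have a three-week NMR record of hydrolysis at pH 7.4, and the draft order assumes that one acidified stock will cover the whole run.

My order depends on the stock's lifetime, which I cannot get by scaling that record to hydroxide. The predicted 250-fold protection is really nearer sevenfold initially and twentyfold afterwards, and a three-week average hides the fast start. I need the initial rate at pH 5. Taking 0.016 per day provisionally, intact polymer lasts −ln(0.95)/0.016, or about three days. I will therefore reserve eight portions plus spares. Before stretching that interval, I will measure the early and late rates by NMR in our own buffer and count the early loss first.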